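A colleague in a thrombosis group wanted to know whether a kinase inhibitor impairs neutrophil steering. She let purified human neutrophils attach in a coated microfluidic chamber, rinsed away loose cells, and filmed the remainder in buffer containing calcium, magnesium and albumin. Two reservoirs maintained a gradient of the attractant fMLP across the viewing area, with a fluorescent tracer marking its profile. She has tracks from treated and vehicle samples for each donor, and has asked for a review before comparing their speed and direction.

Go ahead with the comparison, using the tracks recorded in buffer. Rinsing is a concern when neutrophils are navigating around thrombi on collagen. In that setting, removing the blood or halting its flow slows healthy cells and abolishes their upstream bias, probably because the thrombi need arriving platelets to keep releasing attractant. Such movies have to be made in continuously flowing whole blood.

Her attractant comes from a reservoir. It is supplied throughout the recording and owes nothing to platelets or thrombus growth, so the rinse has not cut off its source. A defined buffer is the usual and appropriate medium for this question.

She should confirm from the tracer that the gradient was steady and similar between chambers. For each track, she should calculate speed as path length divided by time, and the chemotactic index as displacement up the gradient divided by path length. Once she has checked that vehicle cells move toward the source, she can average within each sample and compare inhibitor with vehicle, paired by donor.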